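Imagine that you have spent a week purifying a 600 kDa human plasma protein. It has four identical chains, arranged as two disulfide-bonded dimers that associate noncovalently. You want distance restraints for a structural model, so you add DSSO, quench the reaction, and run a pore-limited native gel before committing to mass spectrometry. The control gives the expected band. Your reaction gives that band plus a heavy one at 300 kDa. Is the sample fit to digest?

A quick verdict of "no" would confuse what survives a gel with what exists in the tube. A DSSO-treated complex can remain assembled in solution yet separate during a long electrophoretic run. Perhaps modifying lysines weakens a contact without bridging it. That explanation is untested, and we don't know how widespread the behavior is, so regard your new band as provisional.

The deciding experiment is size-exclusion chromatography. Pick a resin that distinguishes 300, 600 and 1,200 kDa. Pass both samples through the same column in physiological buffer at similar concentrations. Because shape affects elution, your yardstick is the untreated peak. If the treated protein comes off in the same place, collect it for digestion, even if it splits on a second gel. If you also see larger or smaller species, retain only well-separated tetramer. You discard the batch only when too little remains. And if the column breaks up even your control, turn to another solution measurement at the working concentration.

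Next, run both samples on SDS gels with and without reductant, so that you don't credit DSSO for the natural disulfides. Plenty of monomer after reduction and little fully linked tetramer are acceptable. A small or lysine-free interface may offer nothing to bridge, however much reagent you add.

Now digest the monomer and oligomer bands separately. Any link in the reduced monomer lies within one chain. Before you assign a link between chains, confirm from extracted ion intensities that it is absent from the monomer, because software often misses identifications.

Last, place your links on whatever structure is available. Most should span about 26 Å or less between alpha carbons. Outliers suggest flexibility, a faulty model or contaminating conformations. Remember that missing links do not rule out a contact, and that matching elution supports a tetramer without proving that its conformation is unchanged.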